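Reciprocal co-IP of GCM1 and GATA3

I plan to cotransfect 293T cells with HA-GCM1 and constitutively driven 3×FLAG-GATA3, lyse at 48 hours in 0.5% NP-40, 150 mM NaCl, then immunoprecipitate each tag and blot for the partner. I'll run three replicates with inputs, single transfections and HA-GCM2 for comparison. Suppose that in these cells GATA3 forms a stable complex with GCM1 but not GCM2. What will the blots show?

A stable complex should survive 0.5% NP-40 and 150 mM NaCl, so capturing either tag should bring down the partner. Overexpression in 293T cells could matter for a later claim about endogenous proteins in placenta, but the prediction concerns these same cells, where the complex is taken to exist, so it does not alter the expected bands.

The inputs should show each protein wherever it was transfected. In single transfections, each antibody should recover its own tagged protein, with no partner band and no more than background recovery of the other tag. HA-GCM2 should be present in its input and its own anti-HA precipitate, making its failure to bind informative.

Across the three replicates, the blots will show reciprocal co-precipitation only for GCM1 and GATA3. Anti-HA precipitates from GCM1 cotransfections will contain FLAG-GATA3, and anti-FLAG precipitates will contain HA-GCM1. With HA-GCM2, the partner band will be absent or at background in both directions.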